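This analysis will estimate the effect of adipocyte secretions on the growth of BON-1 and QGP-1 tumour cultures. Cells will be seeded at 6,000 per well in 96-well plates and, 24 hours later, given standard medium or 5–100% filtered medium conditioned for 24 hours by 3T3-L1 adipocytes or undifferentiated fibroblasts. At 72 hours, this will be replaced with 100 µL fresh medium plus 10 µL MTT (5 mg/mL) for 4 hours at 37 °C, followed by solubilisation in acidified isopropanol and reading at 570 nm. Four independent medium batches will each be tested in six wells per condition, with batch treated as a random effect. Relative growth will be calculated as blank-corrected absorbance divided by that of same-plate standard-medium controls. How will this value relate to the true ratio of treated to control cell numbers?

I am reading cell number multiplied by formazan made per cell, so the ratio works if that second term is similar in treated and control wells. The conditioned medium comes off before MTT goes in, which largely removes differences in glucose, pH and dissolved reducing agents during the reaction.

Could adipocyte factors leave a lasting change in reduction per cell? Fatty acids and adipokines can alter metabolism, and a medium change would not immediately undo that. But MTT reduction draws on the cell's overall NAD(P)H supply, much of it outside mitochondria, so a change in mitochondrial fuel need not shift it much. To fake a 1.5-fold growth effect, each cell would have to reduce 50% more dye over four hours in identical fresh medium. Nothing here points to a shift that large, although a smaller one could matter for an apparent effect of roughly 10 to 20%.

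I also wonder whether the signal runs out of range. These lines grow fairly slowly, and assuming doubling times of roughly one and a half to three days, I get about 15,000 to 40,000 cells per well by the end. That is generally a workable range for MTT. Each well receives 50 µg of dye, about 120 nmol, whereas an absorbance near 1 needs only a few tens of nanomoles of formazan. Exhaustion is therefore unlikely, though the densest wells could show mild compression.

I expect the value to approximate the true ratio of viable treated to control cells, with no large built-in bias in either direction. If the conclusion rests on a small difference, I would confirm it with a nuclear count. Any slowing of growth in largely spent medium would be a real change in cell number, and the fibroblast-conditioned wells will help show how much of the response is particular to adipocytes.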